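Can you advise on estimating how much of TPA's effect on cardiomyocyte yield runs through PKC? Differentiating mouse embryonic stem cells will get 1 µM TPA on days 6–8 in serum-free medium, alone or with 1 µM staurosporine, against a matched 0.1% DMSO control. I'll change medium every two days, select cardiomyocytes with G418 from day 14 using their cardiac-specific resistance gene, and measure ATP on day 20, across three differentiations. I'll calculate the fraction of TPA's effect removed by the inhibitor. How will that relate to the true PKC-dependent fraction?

I first need to ask what the inhibitor does to these cells by itself. The calculation assumes that it removes PKC activity while leaving the culture otherwise able to make cardiomyocytes. I could imagine a general slowing of division mimicking a specific block, but staurosporine at 1 µM goes well beyond that. It inhibits a large share of the kinome, and this is a standard concentration for inducing apoptosis within hours. Here it stays on for two days, without serum, so I expect most cells, including cardiac progenitors, to die.

Could the culture recover by day 20? A few survivors might regrow, but they would hardly restore normal cardiac differentiation. ATP after G418 reports surviving cardiomyocytes, so it cannot distinguish killed progenitors from blocked TPA signalling. A staurosporine-only arm would expose the toxicity, but comparing two near-background values would not correct for it.

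I also wonder about 48 hours of 1 µM TPA, which first activates and then downregulates conventional and novel PKCs. That could matter even with a clean inhibitor, since inhibition would mimic any effect caused by PKC loss.

I therefore expect the combination to fall far below DMSO. If TPA raises yield, the calculated fraction will exceed 100% whatever the true PKC contribution. For example, yields of 100 for DMSO, 200 for TPA and near zero for the combination give about 200%. I would switch to Gö 6983 or bisindolylmaleimide I, titrated to block PKC substrate phosphorylation without cell loss at day 8, then compare TPA's fold effect with and without inhibitor, including an inhibitor-only arm.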